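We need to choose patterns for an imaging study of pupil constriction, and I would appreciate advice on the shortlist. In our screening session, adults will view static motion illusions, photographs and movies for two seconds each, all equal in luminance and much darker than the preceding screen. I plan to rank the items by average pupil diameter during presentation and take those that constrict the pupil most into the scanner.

That ranking could miss the items you want. Under these conditions, illusions produce a brief constriction followed by widening, and an average blends the two. Dropping the first second loses most of the constriction.

Plot traces from onset and subtract the mean of the final 500 ms of fixation. Fit a line from 400 to 650 ms, confirming that window in a pilot and fixing it before screening. Report late and whole-period means alongside it. Calling the constriction perceptual would require matched non-illusory controls. Build your shortlist from items with reliably negative early slopes.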